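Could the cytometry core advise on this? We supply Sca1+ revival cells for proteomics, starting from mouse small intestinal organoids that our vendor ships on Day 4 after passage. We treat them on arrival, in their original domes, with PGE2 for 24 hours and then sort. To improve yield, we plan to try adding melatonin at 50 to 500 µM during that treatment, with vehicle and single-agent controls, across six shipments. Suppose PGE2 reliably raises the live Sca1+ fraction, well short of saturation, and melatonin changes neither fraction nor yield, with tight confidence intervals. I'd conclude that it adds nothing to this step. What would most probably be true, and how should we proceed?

A null result could mislead if melatonin never reached the cells, or if its effect was lost before counting. Delivery through the original domes is unlikely to be the obstacle. Melatonin is small, crosses membranes readily and is soluble at these doses, and the PGE2 response shows that a similarly small molecule gets through the matrix. Some loss to plastic or light would hardly erase a tenfold range reaching 500 µM.

At the cells, shipping stress might already have induced Sca1 and left no room for improvement. However, PGE2 reliably raises the fraction and remains well short of saturation, so there is both responsiveness and headroom. Established Day 4 organoids might respond differently from freshly passaged fragments, and 24 hours may be too brief for an effect on growth. Those possibilities limit how far the result generalizes, but this age and this window define the step being tested.

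During harvest, dissociation, filtering and live gating could discard large or fragile revival cells. Yet PGE2-induced cells clearly survive that route, so melatonin's extra cells would have to be lost selectively, and even then they would add nothing to the delivered sample. A proportional expansion of all cells could hide behind an unchanged fraction, but it would appear in the yield. Six shipments with internal controls and tight intervals also make it unlikely that batch variation conceals a useful gain.

Most probably, then, melatonin really adds nothing to Sca1+ recovery under these conditions, and that conclusion can be held with good confidence. Run the comparison as planned, with shipment as the paired unit of analysis. If the result is as described, drop melatonin and continue with PGE2 alone, recording the finding as specific to a 24-hour treatment of shipped Day 4 organoids. More starting domes would be the most dependable way to obtain more cells.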